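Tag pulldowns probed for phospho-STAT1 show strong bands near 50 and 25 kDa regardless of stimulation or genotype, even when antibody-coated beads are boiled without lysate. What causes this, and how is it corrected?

These are the heavy (50 kDa) and light (25 kDa) chains of the pulldown antibody. Boiling in reducing buffer releases them from the beads, and the secondary antibody detects them. Their appearance without lysate confirms that they come from the reagents.

The simplest correction is a conformation-specific secondary, such as TrueBlot or VeriBlot, which preferentially recognizes the native primary antibody. Reduce and boil samples thoroughly for this to work. Depending on your reagents, there are good alternatives:

- Use different host species, such as mouse anti-tag and rabbit anti-pY701, with a highly cross-adsorbed secondary.
- Probe with an HRP-conjugated primary, which removes the need for a secondary.
- Elute covalently coupled beads with tag peptide, or with 0.1 M glycine at pH 2.5 followed by immediate neutralization. Remove the beads before adding reducing buffer.
- Switch to nanobody beads, if available for your tag, since they lack conventional heavy and light chains.

STAT1 runs at 84 or 91 kDa plus the tag, so cutting the membrane near 70 kDa and probing the upper part may be all you need.

On the repeat, keep the no-lysate control, run stimulated and unstimulated inputs, and probe for the tag to confirm recovery. If phospho-STAT1 is missing even from the stimulated input, check the cytokine and add fresh orthovanadate to the lysis buffer.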